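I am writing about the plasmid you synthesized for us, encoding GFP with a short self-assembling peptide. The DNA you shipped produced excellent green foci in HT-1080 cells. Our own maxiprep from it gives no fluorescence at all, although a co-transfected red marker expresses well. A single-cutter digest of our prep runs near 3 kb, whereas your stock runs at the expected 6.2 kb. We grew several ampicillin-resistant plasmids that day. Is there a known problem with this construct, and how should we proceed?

Your maxiprep most likely contains a different plasmid, picked up from one of the other ampicillin-resistant cultures that day. The other possibility is a deletion during growth that removed the GFP cassette but kept the origin and resistance gene. The good foci and correct size from the shipped DNA argue against a fault in the construct, and your red marker shows that transfection worked.

Please set that prep aside and send it for whole-plasmid sequencing, which will distinguish a mix-up from a deletion. For a same-day indication, run it beside the original stock, both uncut and digested with enzymes giving a distinctive pattern. This also checks for failed cutting, since supercoiled DNA runs below its true size. It is worth checking that day's other preps too, as yours may be under another label.

To recover, transform 1 to 10 ng of the original stock, plate on fresh selective agar, and miniprep four to six single colonies. Grow the maxiprep from a clone that gives 6.2 kb, confirm it by sequencing and a small transfection, and save a glycerol stock.

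If you find a deletion, or small plasmids recur, use Stbl3 or NEB Stable at 30°C and avoid overgrowing the cultures. Should that fail, or your original stock run low, please send us the gel image and sequencing results with your order number.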